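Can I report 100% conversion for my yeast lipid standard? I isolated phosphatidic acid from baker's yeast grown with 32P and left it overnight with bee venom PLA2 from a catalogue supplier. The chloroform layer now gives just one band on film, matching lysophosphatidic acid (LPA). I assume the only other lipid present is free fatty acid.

Bands form on film only where lipids still carry 32P. Bee venom PLA2 can contain phosphatase activity that strips LPA to monoacylglycerol, sending the label into the water. Your band therefore proves neither full yield nor that composition. Nobody has established a usual loss, so measure yours. Divide total recovered LPA counts by input counts, correcting for decay, and report that yield. Then look for monoacylglycerol against a standard on a primuline-stained plate developed in hexane/diethyl ether/acetic acid (60:40:1).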